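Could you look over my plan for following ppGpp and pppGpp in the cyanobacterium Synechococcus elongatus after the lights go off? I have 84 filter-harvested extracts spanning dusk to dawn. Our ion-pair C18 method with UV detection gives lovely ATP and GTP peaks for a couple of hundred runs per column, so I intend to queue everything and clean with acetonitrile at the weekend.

Build EDTA washes into that queue. ppGpp can split by injection 30–50 while ATP still looks acceptable, probably because of divalent metals that acetonitrile leaves behind. If your column tolerates it, flush with 50 mM EDTA at pH 8.0 every 20–25 runs. Use 5% acetonitrile before and afterward, then do your organic wash and restore the ion-pair reagent. The timing rests on limited E. coli experience, so inspect a ppGpp standard every ten runs.

Also spike an extract with realistic amounts of both compounds. If either stays obscured despite washing, give them their own anion-exchange run.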